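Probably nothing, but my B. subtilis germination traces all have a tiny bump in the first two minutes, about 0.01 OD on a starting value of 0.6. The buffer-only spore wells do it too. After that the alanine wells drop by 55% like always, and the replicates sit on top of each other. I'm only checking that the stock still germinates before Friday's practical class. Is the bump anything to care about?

No, the bump is nothing to worry about, and your stock is ready for Friday. A 55% fall in OD with overlapping replicates is what you'd expect from B. subtilis spores germinating essentially to completion.

The bump is under 2% of your starting signal, and because it also appears in the buffer-only spore wells, it isn't a response to alanine. Small wobbles like this are common while the plate comes up to temperature, the meniscus settles and the spores redistribute after mixing. You don't need another run to find out which it is.

For the class, keep the same stock, buffer, alanine concentration and any heat activation step you used for this check. Store the spores in water at 4°C until then, and vortex them just before dispensing, since they settle and the last group can otherwise get a different density from the first. Prewarming the buffer and plate may shrink the bump, but have students start reading as soon as the alanine goes in, so that they catch the early part of the fall.

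If they're calculating percentage OD loss, the first reading is a perfectly good reference, as a shift of 0.01 barely changes the answer. For rates, have them use the steepest part of the decline. Keep the buffer-only wells in their protocol too, so that anyone who spots the bump can see for themselves that it happens without germinant.

It's also worth saving this run as an example trace, which gives you a ready dataset for any group whose plate goes wrong.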